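At first glance I'd have said that equal caliper readings mean equal tumors in two groups of mice. In the cheek, they needn't. The jaws close on muscle as well as tumor, so small growths read far too large, and real differences between groups can be hidden.

I also read about feeding labelled carbon dioxide to maize leaves. The share of malate eventually labelled overstates the share working in photosynthesis, probably because other malate pools pick up label slowly. In both cases a measurement takes in bystanders, and the named component gets the credit.

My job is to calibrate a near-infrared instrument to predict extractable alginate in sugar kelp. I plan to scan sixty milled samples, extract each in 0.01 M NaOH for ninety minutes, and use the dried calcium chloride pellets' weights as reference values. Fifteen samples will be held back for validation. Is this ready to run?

My reference values have bystanders too. Whatever accompanies alginate into the pellet is my cheek muscle, or my slowly labelling malate. The instrument would learn to predict an inflated total, and the held-back samples would share the error, so even excellent validation wouldn't expose it.

The plan isn't ready. With such dilute alkali, a calcium pellet can be largely non-alginate and carry more fucose than mannuronic acid, so my references might be severalfold high, even tenfold. Neither reading would have warned me that alginate can also remain in solution.

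I'll therefore add an ethanol precipitation and hydrolyse both solids, with a known alginate to estimate recovery. I'll measure mannuronic and guluronic acids by anion-exchange chromatography, multiply their corrected total mass by 0.907, and calibrate against that amount per gram of dry kelp.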